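When can a disabled response be ignored? A plant hormone receptor, redesigned to recognise a different chemical, still answers weakly to high doses of the hormone, probably because its pocket keeps some affinity. Two supposedly separate switches then interfere.

Likewise, bacterial T7 promoters keep working under saturating repressor, and leak more as polymerase increases, possibly because it slips in after DNA replication. In each case, a strong input exposes activity that was reduced but never removed.

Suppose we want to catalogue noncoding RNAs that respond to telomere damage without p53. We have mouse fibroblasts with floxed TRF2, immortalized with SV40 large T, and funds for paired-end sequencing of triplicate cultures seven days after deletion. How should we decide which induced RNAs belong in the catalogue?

The only thing excluding the unwanted pathway is an inhibitor, and inhibition can give way under heavy drive. Large T corresponds to the repressor, and sustained telomere damage to abundant polymerase. Enough p53 probably becomes active that listing every induced RNA could admit p53 targets. Lowering the input, as one would with the hormone, would change the question.

These fibroblasts are not p53-null: expect them to induce p53 targets and stop dividing. First rank all genes against undeleted controls and test for enrichment of the Hallmark p53 set. Confirm Cdkn1a, Mdm2 and Gdf15 by quantitative PCR, since Cdkn1a alone is ambiguous. If they rise together, call the RNAs damage-responsive, and reserve "p53-independent" for those still induced after the p53 gene is deleted.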